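Two dyes on the protein EF-Tu exchange more energy when it closes up. After freezing and thawing, a spurious high-transfer signal sometimes appears, for no known reason, and too many molecules are counted as closed.

Warmth can also deceive. Incubating a very water-repellent membrane protein at 37°C before blotting can remove its band, probably by aggregation, so it seems never to have been made. Both errors arise from a temperature step that nobody regards as an experimental variable.

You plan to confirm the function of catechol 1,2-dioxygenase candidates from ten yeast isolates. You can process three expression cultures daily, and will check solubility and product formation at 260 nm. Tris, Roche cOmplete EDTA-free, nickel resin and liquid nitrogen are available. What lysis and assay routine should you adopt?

Accumulating extracts for one session would introduce just such a step.

- Freezing the lysate corresponds to freezing EF-Tu or warming the blot sample.
- Lost catalysis corresponds to the distorted dye signal or absent band.
- The mistaken verdict would be "wrong gene", a false negative like the blot's.

One further fact must simply be learned: cOmplete EDTA-free can suppress almost all yeast catechol 1,2-dioxygenase activity, even without freezing. Its mechanism is unknown, and both hazards rest on one enzyme. Prepare each day's lysates cold, without cocktail or EDTA, and assay immediately in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol. Require a negative under these conditions before pursuing iron loading or misannotation.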